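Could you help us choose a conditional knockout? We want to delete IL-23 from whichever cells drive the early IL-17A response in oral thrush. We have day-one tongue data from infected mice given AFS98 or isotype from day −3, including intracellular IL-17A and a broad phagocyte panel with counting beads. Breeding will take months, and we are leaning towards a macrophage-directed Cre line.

Most people would start with macrophages, since AFS98 clears them elsewhere. In acutely infected tongue, however, four days of treatment strips out Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like numbers roughly intact.

Before ordering mice, count Langerin⁺ and Langerin⁻ cells within your live CD45⁺CD11c⁺MHCII⁺ gate in both arms, restaining a new cohort if necessary. The evidence is narrow, so this check matters. Don't assign lineage by CD64, which these dendritic cells express strongly.

If only Langerin⁺ cells disappear, target them first, remembering that blockade could also have changed how the survivors behave.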